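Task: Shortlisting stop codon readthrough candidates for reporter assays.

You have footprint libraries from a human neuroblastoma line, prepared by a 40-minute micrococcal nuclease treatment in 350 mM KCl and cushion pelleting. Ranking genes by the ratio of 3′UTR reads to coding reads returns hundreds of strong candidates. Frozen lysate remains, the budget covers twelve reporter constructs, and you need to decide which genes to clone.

Likely cause: Brief digestion in high salt favors 3′UTR fragments that need not reflect translation. The buffer has not filtered them out. They are resistant to salt and comparatively sensitive to nuclease, so your ranking partly reflects how the lysate was cut.

Remedy: Postpone cloning and redigest. Bring aliquots to 100 mM or 350 mM KCl and run increasing enzyme doses at each, extending to sixfold more enzyme for 2.5 hours. Monitor monosome integrity on gradients, along with fragment size and 18S rRNA content. The 3′UTR fraction of mRNA reads should drop with less salt or more digestion. Confirm that it does, as the effect is lightly replicated and not seen consistently elsewhere.

Rerank using a well-digested, low-salt library. Among genes with 100 or more reads, account for the fraction of each transcript that is 3′UTR. Favor candidates with coding-sized footprints that end at the next in-frame stop. Set aside those with shorter fragments trailing beyond it.

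If you also need frame evidence, make a low-salt RNase I library, because high-salt micrococcal nuclease data resolve frames poorly.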